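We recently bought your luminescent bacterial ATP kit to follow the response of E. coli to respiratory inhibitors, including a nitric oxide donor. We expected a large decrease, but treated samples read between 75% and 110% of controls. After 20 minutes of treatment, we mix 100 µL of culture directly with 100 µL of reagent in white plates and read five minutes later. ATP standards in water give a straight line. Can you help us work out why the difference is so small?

The likeliest explanation is that ATP really is staying high. With glucose or another fermentable sugar, E. coli can maintain ATP through glycolysis, and arrested cells also consume less. Try cells grown in minimal medium with succinate, where they depend on respiration.

The cells may also be recovering before lysis. NO inhibition is reversible, and a short-lived donor can be spent within 20 minutes. Use fresh donor, sample at 2, 5, 10 and 20 minutes, and pipette straight into wells already containing reagent. Keep controls shaking until sampling, because dense cultures quickly exhaust their oxygen.

Your water standards show that the reagent works, but cannot reveal interference or too many cells. One plate will check both. Run tenfold culture dilutions, ATP standards in medium with and without each inhibitor, and filtered supernatant. If signal isn't proportional to cell number, use a lower density. If the standards shift, calibrate in the matching medium. If the supernatant is bright, subtract that extracellular signal. Normalize to OD600 as well, since controls keep growing during treatment.

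Include 50 µM CCCP in the succinate medium as a positive control, alongside a solvent control. A large fall shows that the assay can detect depletion. If even that fails, send us your raw readings, medium, cell density and kit lot number, and try a separate acid extraction, neutralized before assay, to test for incomplete lysis.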